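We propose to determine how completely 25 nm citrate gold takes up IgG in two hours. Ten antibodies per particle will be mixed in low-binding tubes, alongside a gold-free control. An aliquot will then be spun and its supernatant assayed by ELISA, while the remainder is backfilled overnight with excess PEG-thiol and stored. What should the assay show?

Most reviewers would ask about antibody sticking to the tubes, but the gold-free control accounts for that. I looked harder at the use of two materials that need the same limited surface, since combining competitors can erase the weaker one's contribution. In frog eggs, for instance, one potassium channel subunit masks another that works well alone, for unknown reasons.

Given a night on the particles, excess thiol can leave adsorbed antibody undetectable, probably by displacing it, while a sulfur-terminated linker retains about half. Findings differ among groups, so a claim about the finished particles would need a retention measurement.

This proposal asks only about initial uptake, and its aliquot is removed before any thiol is added. Nothing that later happens to the remainder can change that reading. At this subsaturating dose, expect the supernatant to be depleted relative to the control. Proceed as written, and report the difference as two-hour uptake.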